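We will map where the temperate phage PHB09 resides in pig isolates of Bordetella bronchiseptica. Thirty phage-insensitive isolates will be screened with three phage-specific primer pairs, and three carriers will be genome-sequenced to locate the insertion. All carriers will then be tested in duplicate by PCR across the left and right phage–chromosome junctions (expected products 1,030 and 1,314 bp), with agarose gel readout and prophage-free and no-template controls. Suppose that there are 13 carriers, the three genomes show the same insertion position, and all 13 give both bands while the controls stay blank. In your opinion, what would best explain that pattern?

Each junction product requires phage DNA to adjoin a particular stretch of chromosome. Getting both at the expected sizes, with blank controls, therefore places a prophage at the same locus, in the same orientation, in all 13 carriers.

Your primers cannot see copies elsewhere, but these would have to be common to change the picture. A phage inserting at varied sites should leave some carriers without the bands, and none lacks them. Extra copies should also produce additional junctions in the three genomes, and repressor-mediated immunity makes repeated lysogeny less likely. An occasional second copy in the ten unsequenced isolates remains possible, but would not undermine the shared site.

The carriers could also have inherited one ancestral insertion, since pig isolates of B. bronchiseptica are often closely related. That would reduce the number of independent events you have observed, but the ancestral insertion would itself most likely have been site-specific, as is usual for integrating temperate phages.

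The best explanation is that PHB09 integrates by site-specific recombination at one preferred chromosomal attachment site, with some carriers perhaps sharing the insertion by descent. I would expect your genomes to show an integrase gene near one prophage end and a short common core sequence at both junctions.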